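A microscopist naturally assumes that fluorescent spots accumulating under a degradation blocker measure autophagy, the cell's recycling process. Yet long exposures can change counts even in mutants incapable of autophagy, possibly by disturbing other processes. Whenever a drug reaches the readout by two routes, the intended one gets credit for both.

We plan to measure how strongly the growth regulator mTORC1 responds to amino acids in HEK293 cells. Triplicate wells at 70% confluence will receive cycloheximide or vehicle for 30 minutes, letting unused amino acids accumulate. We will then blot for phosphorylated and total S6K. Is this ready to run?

Here, too, a broad blockade is read as a single change. Match the parts:

| Part | Microscopy | Our plan |
|---|---|---|
| Blocked process | Degradation | Translation |
| Intended effect | Recycling vesicles accumulate | Amino acids accumulate |
| Possible second route | Unrelated spots appear | Unstable inhibitors vanish |
| Overestimate | Autophagy | Amino acid response |

The plan needs changing. Cycloheximide depletes NPRL2, part of the GATOR1 complex that restrains mTORC1. Its half-life is about 15 minutes when tagged and overexpressed, although native protein may last longer. The size of the bias is unknown, but activation cannot be credited to amino acids alone.

Instead, starve cells of amino acids for 50 minutes, restore them for 10, and compare with mock-treated starved cells. If translation must be blocked, track NPRL2 throughout the exposure.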